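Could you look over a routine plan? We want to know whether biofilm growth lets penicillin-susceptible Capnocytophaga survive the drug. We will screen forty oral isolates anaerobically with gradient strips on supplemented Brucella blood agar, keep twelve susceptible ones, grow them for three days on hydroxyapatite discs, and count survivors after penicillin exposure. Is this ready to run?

Your strains get into the experiment by testing negative on a single quick screen. Whenever a screen tends to miss a trait, the group it certifies as free of that trait can still contain it, and its effects get credited to whatever is studied next. In your case, an already resistant strain could pass as susceptible, survive on the discs, and appear to demonstrate protection by the biofilm.

That is a real risk, because strips can give penicillin minimum inhibitory concentrations that are too low in anaerobically grown Capnocytophaga and fastidious anaerobes. The reason is unknown, but resistance in your forty is probably commoner than the screen will suggest.

So add one step before you start. Retest every candidate by agar dilution, with doubling penicillin concentrations spanning your breakpoint in Brucella agar containing 5% sheep blood, hemin and vitamin K. Spot about 100,000 colony-forming units, include reference strains and drug-free plates, and read after 48 hours anaerobically. Take a few spare candidates through as well, and choose your twelve only from those confirmed susceptible.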